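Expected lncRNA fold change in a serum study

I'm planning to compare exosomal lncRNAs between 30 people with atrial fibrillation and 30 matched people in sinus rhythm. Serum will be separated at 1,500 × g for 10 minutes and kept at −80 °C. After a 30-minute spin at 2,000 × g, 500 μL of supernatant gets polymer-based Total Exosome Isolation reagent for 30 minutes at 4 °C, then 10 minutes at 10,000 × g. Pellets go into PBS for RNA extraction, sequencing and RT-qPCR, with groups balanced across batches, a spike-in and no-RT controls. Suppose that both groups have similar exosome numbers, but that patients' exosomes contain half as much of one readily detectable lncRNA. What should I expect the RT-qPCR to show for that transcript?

The main thing to weigh is what else ends up in your pellet, because the polymer precipitates more than exosomes. Cell debris, including endoplasmic reticulum fragments, could contribute RNA that is the same in both groups and dilute the difference. Your two spins remove cells and large debris, although small membrane fragments, lipoproteins and protein complexes will remain.

What matters is how much of this particular lncRNA those contaminants carry. If they supplied a fifth of the control signal, your ratio would move from 0.5 to 0.6. They would have to supply as much as the exosomes do to bring it to 0.75. Much of the co-precipitated mass is protein and lipoprotein, and long RNA exposed on debris survives poorly among serum RNases. For a readily detectable exosomal transcript, nothing you describe suggests a background that large. Impurity matters more for proving that the RNA is exosomal than for detecting this difference.

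Platelets also release vesicles during clotting, and these would co-precipitate with their RNA protected. That could matter if your transcript were abundant in platelets, especially with different clotting times or anticoagulant use between groups. There is no indication that it is a platelet transcript, so keeping the clotting time consistent is a proportionate precaution.

You should expect patients to show about half the control level, which is a spike-in-normalised Ct roughly one cycle later, or a log2 fold change near −1, assuming good amplification efficiency. Equal serum volumes and similar exosome numbers let the difference per exosome carry through to the measurement. Any shared background would pull the ratio slightly towards one, but the likeliest result remains an approximately twofold reduction.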